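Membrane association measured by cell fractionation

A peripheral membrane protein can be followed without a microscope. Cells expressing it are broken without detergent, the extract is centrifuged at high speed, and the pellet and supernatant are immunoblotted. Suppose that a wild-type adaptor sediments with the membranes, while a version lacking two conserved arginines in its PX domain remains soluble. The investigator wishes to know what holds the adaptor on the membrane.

Pellet signals arise from attachment to lipids, membrane proteins or both, and a double substitution can break both attachments. In TKS5, for instance, R42A removes detectable lipid binding but mostly spares endosomal recruitment, whereas R93A mostly spares lipid binding but eliminates MT1-MMP association and recruitment. Therefore, mutate each arginine separately. Assay each variant for lipid binding and for co-immunoprecipitation with that domain's candidate partners, then fractionate those with only one defect at matched expression. Until then, solubility shows that the intact domain is required and leaves the role of lipids open.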